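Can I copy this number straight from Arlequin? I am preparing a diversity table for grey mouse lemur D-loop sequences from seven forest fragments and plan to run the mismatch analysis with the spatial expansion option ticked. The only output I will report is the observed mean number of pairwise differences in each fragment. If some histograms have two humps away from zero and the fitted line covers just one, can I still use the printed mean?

Best answer: Yes. The observed mean is calculated directly from your sequences, so it includes every pair in both humps, whatever the model fits. A skipped hump matters when someone dates an expansion from τ. In strongly structured grey mouse lemur populations, the fit can pass with one of two nonzero peaks left out, and τ follows the dominant one. Your table uses nothing from that fit, so it needs no extra curve checks or simulations. Copy each fragment's observed mean, and give the sample size and sequence length alongside it.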